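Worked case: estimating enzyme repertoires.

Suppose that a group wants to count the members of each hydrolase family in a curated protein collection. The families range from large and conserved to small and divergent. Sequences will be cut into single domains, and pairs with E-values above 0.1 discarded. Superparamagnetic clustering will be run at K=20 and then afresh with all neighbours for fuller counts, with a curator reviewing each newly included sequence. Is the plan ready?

Multidomain proteins often bridge unrelated families, but cutting the sequences into domains deals with that concern.

The weak point is that the change reaches the entire collection, whereas the review covers only its intended beneficiaries. When a linking criterion is relaxed throughout, established groups receive new links as well. Their quality can fall, probably because those links obscure where one group ends and another begins.

Here the established groups are the hydrolase families resolved at K=20. Their members may be misassigned or drop out altogether, and the curator will see none of them. The group could approve nearly every addition and still report distorted family sizes.

The plan needs revising, because previously clustered sequences can be the source of most added errors even when about nine in ten newcomers are correct. These proportions rest on little evidence, so errors should be tallied separately for shared, gained and lost sequences. For the counts themselves, cluster at K=2 and collect the leaves, meaning clusters that melt without dividing into two or more subclusters of at least three members. Freeze their assignments. Represent each leaf by the member with the least summed distance to the rest, and cluster the representatives with the unassigned domains at K=6. Repeat at 20, 64 and all neighbours, and count each domain under its earliest assignment.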